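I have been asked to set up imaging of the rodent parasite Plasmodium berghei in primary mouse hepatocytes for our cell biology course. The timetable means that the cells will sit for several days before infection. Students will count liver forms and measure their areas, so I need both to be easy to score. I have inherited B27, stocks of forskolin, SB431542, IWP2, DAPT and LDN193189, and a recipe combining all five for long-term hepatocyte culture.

That recipe was designed to keep hepatocytes differentiated, and my students will be measuring parasites. With P. falciparum in human cells, the five together support schizonts poorly, although IWP2, SB431542 and DAPT each help alone. I cannot assume the same ranking in mouse cells, but I have good reason to distrust both a handsome monolayer and a list of useful ingredients.

First, I will take serum-free Williams' E plus B27 as my reference, keeping a few wells in our usual serum medium to check that the base suits this species.

Second, I will add compounds individually, starting with IWP2 at 0.5 µM, SB431542 at 10 µM and DAPT at 5 µM. The human system suggests IWP2 for size, SB431542 for counts and DAPT for both. Here those are only hypotheses.

Third, treatment will start one day after plating, with daily changes, and resume after inoculation. Switching back to serum medium could erase a benefit.

Fourth comes the comparison that decides the recipe. Every blend, including the inherited one, must outperform both the reference and its own strongest ingredient, using the same mouse preparation and sporozoite batch. Beating the reference alone could conceal that the extra compounds are undoing part of one good additive's work.

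Fifth, I need suitable imaging times. Days five and seven suit P. falciparum, but P. berghei completes liver development in under three days, so I will pilot fixation around 48 hours. I will keep counts, HSP70 area, DAPI and late MSP1 staining as separate scores, and use host nuclei to detect cell loss. I want medians from about 100 parasites per well, across three or more independent preparations.

Finally, 3 µM CHIR99021 will show whether activating Wnt reduces size without altering counts here. Even if it does, I cannot exclude direct drug action on the parasite.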